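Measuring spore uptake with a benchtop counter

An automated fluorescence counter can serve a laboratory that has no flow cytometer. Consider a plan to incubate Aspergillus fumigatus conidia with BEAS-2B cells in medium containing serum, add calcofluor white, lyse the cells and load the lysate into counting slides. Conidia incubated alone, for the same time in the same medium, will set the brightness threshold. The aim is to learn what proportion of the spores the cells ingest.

A brightness threshold cannot be assumed to answer this question. By flow cytometry, most conidia in this coculture read as calcofluor-negative while still outside the cells, greatly inflating apparent uptake. A control matched for time and medium misses the effect because it lacks host cells, and the counter would rely on that same control.

Measure location instead. Stain the conidia with calcofluor before adding them, fix after coculture, and outline host membranes with fluorescent wheat germ agglutinin. Collect confocal z-stacks through whole cells, and report the percentage of cell-associated conidia enclosed in three dimensions.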